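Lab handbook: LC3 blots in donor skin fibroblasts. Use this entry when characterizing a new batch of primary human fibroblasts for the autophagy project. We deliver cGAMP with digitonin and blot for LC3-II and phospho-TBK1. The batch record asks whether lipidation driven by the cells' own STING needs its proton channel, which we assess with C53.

1. Image a STING/GM130 time course to find peak Golgi overlap before LC3 puncta appear, usually at 30–60 minutes.
2. Deliver cGAMP for 5–10 minutes, then restore C53-free medium. Early C53 can strand STING before the Golgi while TBK1 still activates, so lost LC3-II would not implicate the channel.
3. Add C53 at the peak and leave it until lysis at two hours. Waiting too long lets lipidation saturate.
4. Confirm Golgi arrival and departure by confocal microscopy, because phosphorylation proves neither.
5. Image a simultaneous-addition control for each batch, since labs disagree about the stranding.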